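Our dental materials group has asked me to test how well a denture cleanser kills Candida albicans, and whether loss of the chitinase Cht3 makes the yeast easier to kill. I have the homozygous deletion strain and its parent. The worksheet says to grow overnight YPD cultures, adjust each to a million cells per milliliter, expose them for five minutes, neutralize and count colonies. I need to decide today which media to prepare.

The overnight culture is the part I have to change. Without Cht3, cells grown in YPD broth stay joined, at either 30°C or 37°C. A cluster makes one colony whether one member survives or all of them do, so I would get both the starting number and the killing wrong. At four cells per particle, my initial colony count would be about a quarter of the true cell number. Growing to stationary phase will not cure this, and sonication may leave the septa intact.

The defect depends on how the cells are grown, so I will try to prevent it, handling both strains alike.

First, I will pour Winge agar with 0.3% yeast extract, 0.2% glucose and 2% agar, all w/v. I will streak each strain and incubate at 30°C for 24 hours, then restreak onto fresh plates for another 14 hours at 30°C.

Next, I will lift the growth off the agar, wash it and resuspend it in PBS. I must not slip in a broth subculture, which could bring the chains back. Liquid Winge is no shortcut either, since it is used to induce filaments.

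Support for this preparation is thin and qualitative, so before counting I will inspect a few hundred particles per strain and calculate m, the number of cell bodies divided by the number of particles. I want similar values, with mostly singles and budding pairs. A little broth-grown mutant will show me what clustering looks like.

If I set concentrations by cytometry, I will gate on area versus width in forward scatter and then side scatter, and check that the singlet fractions match. Should clusters persist, I will assess individual cells by microscopy, because discarding clusters could bias the sample.

Then I can run the exposure. My report will give the medium and growth phase, since the wall may behave differently in broth. Normal-looking mutant cells from these plates will not make me doubt the deletion.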